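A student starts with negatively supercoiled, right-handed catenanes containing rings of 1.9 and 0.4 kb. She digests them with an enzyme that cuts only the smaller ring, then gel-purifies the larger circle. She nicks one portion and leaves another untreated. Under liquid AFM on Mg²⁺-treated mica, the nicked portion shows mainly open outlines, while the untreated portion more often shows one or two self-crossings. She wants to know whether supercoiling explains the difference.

**Question 1. Under what conditions might nicking make DNA look more clustered?**

This can happen in small right-handed catenanes on Mg²⁺-treated mica. Adsorption removes most plectonemic crossings, so supercoiling contributes little compaction. The likely explanation for the reversal is that interlinking favors a positive loop, which forms readily in a nicked ring and is resisted in a negatively supercoiled one. The rings must still be linked when they land.

**Question 2. Do her samples meet those conditions?**

They do not. Cutting the small ring released the large one, and the writhe induced by linking disappeared with the link. She is imaging ordinary free circles, for which the nicked form should look most open.

**Question 3. How should she analyze and interpret the images?**

She should make the usual comparison, tallying self-crossings on each molecule and reporting the mean and spread for each portion. The extra crossings in the untreated portion reflect supercoiling. Their modest number is unsurprising, because some of the linking deficit passes from writhe into twist during adsorption.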